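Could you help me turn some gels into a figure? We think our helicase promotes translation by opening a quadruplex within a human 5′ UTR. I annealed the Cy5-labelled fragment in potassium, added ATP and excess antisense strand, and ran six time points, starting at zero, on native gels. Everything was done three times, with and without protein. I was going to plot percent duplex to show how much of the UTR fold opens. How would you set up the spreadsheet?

Give every RNA band a column, including anything above the duplex. Your fragment may also form a slow intermolecular quadruplex, which could supply all the duplex while the intramolecular UTR fold remains closed. That band should be present without protein and diminish after annealing in lithium.

Divide each band by the sum for its lane and plot all the fractions. Take the intramolecular fraction, m, usually the fastest band, and calculate unfolding as 1 − m(t)/m(0). Credit the helicase only if that loss reproducibly exceeds the loss without protein. A flat m means no detectable opening of your fold, however strong the duplex becomes.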